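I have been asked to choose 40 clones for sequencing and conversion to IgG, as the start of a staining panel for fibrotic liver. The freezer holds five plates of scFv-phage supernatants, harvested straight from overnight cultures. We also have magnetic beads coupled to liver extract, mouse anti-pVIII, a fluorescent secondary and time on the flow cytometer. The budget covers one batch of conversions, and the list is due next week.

The list will only be as good as the bead screen, and these wells have unknown titres. If I wash before adding anti-pVIII, nonspecifically stuck phage get stained, and I could spend the budget on clones that merely produce well.

So the free phage stay in for primary staining. They probably soak up spare antibody, although that explanation is untested.

I'll incubate 100 µL of supernatant with 40 µL of beads (about 200 ng of protein) overnight at 4°C, then add anti-pVIII straight in at 1 µg/mL. After an hour shaking at room temperature, I'll pellet, wash once in PBS, stain with secondary at about 4 µg/mL and record geometric means.

First, though, I need to try scFv-free phage at 10^8 to 10^10/mL with and without the early wash, keeping whichever background is flatter and less variable. A known binder, if we have one, will show whether enough signal survives.

Clones at twice the control average become candidates. Brightness also reflects yield, display and antigen abundance, so titres, sequences and section staining will settle the final 40.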